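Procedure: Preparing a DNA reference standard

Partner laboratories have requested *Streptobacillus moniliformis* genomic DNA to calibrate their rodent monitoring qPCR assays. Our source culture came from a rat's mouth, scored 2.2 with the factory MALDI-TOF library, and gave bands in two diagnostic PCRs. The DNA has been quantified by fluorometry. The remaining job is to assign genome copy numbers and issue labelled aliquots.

1. Check the library's coverage. If close relatives are absent, label the batch "*Streptobacillus* sp.", because a sister species can pass 2.0 and both PCRs even when distant relatives score poorly.

2. Sequence the genome and calculate average nucleotide identity against the type strain in both directions. Reports of mistaken matches are sparse and inconsistent between laboratories, so test this culture directly.

3. Assign copy numbers and release aliquots as *S. moniliformis* only above the 95–96% boundary. Otherwise, every recipient could calibrate against the wrong species.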